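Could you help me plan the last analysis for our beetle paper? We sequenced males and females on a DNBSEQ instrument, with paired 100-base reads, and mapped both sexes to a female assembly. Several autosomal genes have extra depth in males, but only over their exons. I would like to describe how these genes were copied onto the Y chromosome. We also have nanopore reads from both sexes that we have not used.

The usual approach is to call an exon-only excess a retrocopy, but a complete Y-linked duplicate can give the same profile. If its introns have diverged while its exons stayed conserved, only its exonic short reads will align to your female assembly.

Your nanopore reads offer the best test, and they need two separate passes.

First, map both sexes with a genomic aligner. Male excess across exons and introns, with many more variants in the introns, indicates a complete duplicate.

Second, realign the candidate male reads, including clipped and unmapped ones, with a splice-aware aligner such as GMAP. Genomic reads that join exons directly support a retrocopy. Do this even where the first pass shows no excess, because standard NGM-LR or BLASR settings can miss intronless copies.

Then confirm that each structure explains all the alignments and recurs in other males. Describe unresolved genes as having amplified exons of undetermined origin. Both errors are known from examples in one group of fishes, with no measured frequency, so check each beetle gene individually.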